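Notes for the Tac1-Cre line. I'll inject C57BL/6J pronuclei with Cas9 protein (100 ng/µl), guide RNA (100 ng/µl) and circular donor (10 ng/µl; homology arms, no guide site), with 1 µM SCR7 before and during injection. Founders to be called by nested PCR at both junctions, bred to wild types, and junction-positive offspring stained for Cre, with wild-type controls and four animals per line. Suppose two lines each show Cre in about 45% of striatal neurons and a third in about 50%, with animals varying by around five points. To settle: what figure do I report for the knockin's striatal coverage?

Let's ask what differs between these animals besides the intended knockin. Each founder could carry extra donor copies or unrelated mutations, which junction PCR would miss and wild-type controls would not cancel. To distort our figure, though, these would have to alter Cre expression similarly in three independent lines. Random insertions tend to give different patterns, so that is unlikely. Counting offspring also removes founder mosaicism, and SCR7 exposure was a generation earlier.

Is the 50% line really different? With four animals and a spread of about five points, each mean has a standard error near 2.5 points, and a difference between lines has one near 3.5. A five-point gap is unremarkable.

Could a shared staining error shift all three? It could slightly, but Tac1 marks direct-pathway projection neurons, which make up a little under half of striatal neurons. Our counts land where we would expect, leaving little reason to suspect a large bias.

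We report Cre in about 47% of striatal neurons, with line means of 45 to 50%, from three lines of four animals each. That is overall coverage, and stating what fraction of Tac1 neurons express Cre would require co-labelling.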